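What else does your reagent do? Bafilomycin is added to catch proteins arriving in lysosomes by preventing their digestion. Given for many hours, it can leave a Golgi protein sitting in the Golgi, probably by hindering departure, so lysosomal traffic is underestimated.

Peroxide is added to tie two cysteines together in an ion channel. It can also reduce current through just one, perhaps by oxidising it permanently, so the tie is overrated. The chemistry differs, but both measurements contain an uninvited second effect.

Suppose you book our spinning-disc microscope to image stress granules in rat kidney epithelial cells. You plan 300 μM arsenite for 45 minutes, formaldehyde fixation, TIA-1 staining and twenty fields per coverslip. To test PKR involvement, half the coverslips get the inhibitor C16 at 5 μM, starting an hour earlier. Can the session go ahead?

A lone comparison with and without drug cannot separate intended from unintended effects. Assembly is vulnerable here, as Golgi exit was above, and the error runs the same way as with peroxide: PKR will look too important.

Expect few or no granules after this pretreatment, despite normal eIF2α phosphorylation and arsenite's reliance on HRI. C16 resembles actinomycin D in releasing HuR and TIA-1 from the nucleus, which may cause the suppression and also changes your marker's background.

Before booking, switch to endogenous YB-1 for scoring, arrange a phospho-eIF2α blot, and add C16-only coverslips. Stain HuR throughout and calculate nuclear over cytoplasmic mean intensity. If this drops below vehicle, test PKR by knockdown.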